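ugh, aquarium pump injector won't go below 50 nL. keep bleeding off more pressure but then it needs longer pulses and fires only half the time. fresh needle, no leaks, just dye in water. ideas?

Close the bleed and shorten the pulses. You're probably barely overcoming surface tension at the tip, so only long pulses fire reliably. Try full pressure at 10 ms, electronically timed, then trim 1 to 2 ms at a time and keep the shortest reliable pulse. That may halve your minimum if you switch the motor. A valve releasing stored pressure can deliver far more.

Measure drops under oil, where 25 nL is about 360 µm across. Still too big? Try a 10 to 20 µm opening, breaking the needle back a little at a time. Too fine and an aquarium pump won't drive it.

If misfires persist, test with the tip submerged in water. If it fires every time there but not in air or oil, that's surface tension. Otherwise, filter the dye and shorten the tubing. If you use a valve, put a reservoir bottle before it to smooth the pump's pulsing. Failing that, use regulated compressed air at around 10 to 20 psi, with suitably rated fittings.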